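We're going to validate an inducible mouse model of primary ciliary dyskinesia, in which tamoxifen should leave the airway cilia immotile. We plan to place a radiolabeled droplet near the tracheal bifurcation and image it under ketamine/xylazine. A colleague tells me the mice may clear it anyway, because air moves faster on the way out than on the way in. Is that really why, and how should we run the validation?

Faster exhalation is a possible explanation, but it has not been shown. The clearance does depend on breathing, and can reach about 80% of normal with immotile cilia, so successful induction could look like failure.

Results differ between labs, so pilot normal mice and an established immotile line, both breathing and euthanized. If that line barely clears alive, keep your plan. If breathing hides its defect, or you cannot run the pilot, deposit tracer and image immediately after euthanasia at 37°C. Normal clearance largely persists, while cilia-independent clearance stops. Compare induced mice with euthanized controls, without subtracting a live background rate.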